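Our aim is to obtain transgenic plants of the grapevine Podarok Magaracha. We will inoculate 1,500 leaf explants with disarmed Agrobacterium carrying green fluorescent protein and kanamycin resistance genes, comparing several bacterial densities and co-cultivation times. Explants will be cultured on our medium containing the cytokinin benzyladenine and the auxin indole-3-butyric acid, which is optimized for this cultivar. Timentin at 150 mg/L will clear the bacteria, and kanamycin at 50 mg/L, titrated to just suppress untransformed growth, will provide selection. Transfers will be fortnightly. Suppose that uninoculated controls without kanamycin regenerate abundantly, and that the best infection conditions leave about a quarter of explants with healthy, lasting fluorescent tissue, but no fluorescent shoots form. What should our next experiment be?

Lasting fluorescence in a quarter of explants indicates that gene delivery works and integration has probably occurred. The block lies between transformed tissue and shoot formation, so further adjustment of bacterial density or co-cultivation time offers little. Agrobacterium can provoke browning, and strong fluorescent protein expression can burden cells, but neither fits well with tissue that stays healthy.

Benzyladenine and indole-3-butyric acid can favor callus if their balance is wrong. Do the controls establish that the balance is right for transformed tissue? They met neither Agrobacterium nor kanamycin, so they validate the medium only for ordinary leaves. Resistant cells surrounded by inhibited tissue may receive and process hormones differently, and healthy growth without shoots fits that possibility. Any new optimization therefore belongs on inoculated explants under selection.

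Whether to alter the amount or the compound cannot be inferred from these facts. The guidance here is purely empirical: grapevine that regenerates well with indole-3-butyric acid may need indole-3-acetic acid to produce transgenic shoots, and coarse dose steps can miss the response. The mechanism is unknown.

Re-screen the hormones next, keeping infection and selection constant. With benzyladenine at 2.5 mg/L, test indole-3-acetic acid at 0.3, 0.4 and 0.5 mg/L against matching doses of the present auxin, and score fluorescent shoots. Leave explants on their assigned medium throughout shoot formation, and use at least 150 per treatment because yields will be low. The switch has a reasonable prospect of working, although the best concentration is only weakly established.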